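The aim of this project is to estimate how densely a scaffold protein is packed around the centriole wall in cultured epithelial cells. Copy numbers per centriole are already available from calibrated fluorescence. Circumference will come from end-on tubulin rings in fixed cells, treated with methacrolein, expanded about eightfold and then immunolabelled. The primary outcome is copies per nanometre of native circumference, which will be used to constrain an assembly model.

Most analysts would accept samples anchored for a few hours and scale every ring by the gel factor. Methacrolein used for that long limits centrioles to about fivefold expansion. Circumference would come out some 40% low, inflating packing density by about two thirds.

We will therefore include only samples anchored separately in 0.1% methacrolein at 37 °C for 7–10 minutes and promptly washed in PBS. Start and stop times will be logged. Preparations outside that range will be remade, since even a 20-minute exposure takes roughly 15% off the diameter.

Because the evidence behind this interval is narrow, we will first validate it in reference cells with an independently established tubulin diameter. Local expansion will be the mean diameter of about 20 end-on rings, taken at one axial position, divided by that reference. If it departs from the gel factor, we will test 3, 7, 10 and 20 minutes and then tune denaturation, selecting for agreement even if another condition gives larger rings.

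After validation, we will calculate density = copies × gel factor ÷ (π × expanded diameter).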